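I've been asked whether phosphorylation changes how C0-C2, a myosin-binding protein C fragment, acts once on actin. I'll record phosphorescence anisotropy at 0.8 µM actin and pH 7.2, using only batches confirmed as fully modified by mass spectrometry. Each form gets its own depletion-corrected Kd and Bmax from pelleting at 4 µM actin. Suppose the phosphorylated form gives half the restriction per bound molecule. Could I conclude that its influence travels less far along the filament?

Incomplete phosphorylation is the obvious worry, but the mass spectra cover that. I'm less comfortable that "per bound molecule" would rest on a prediction for a mixture in which I'd never measured binding. Fitted constants can summarize one set of conditions well and still misdescribe another.

Mine would be carried from 4 to 0.8 µM actin. With these fragments, such a dilution can leave one at roughly half its predicted occupancy and another on target. The evidence is slim and the cause unknown, so I can't say whether phosphorylation matters. But if only the modified form fell short, I'd read fewer molecules bound as less effect from each, and my fitted cooperativity would drop too.

So I couldn't conclude that yet. Each form needs its own occupancy measurement under cuvette conditions, which no depletion correction can supply. I'll pellet 250 µl samples at 0.8 µM actin, matching label, phalloidin, buffer and temperature throughout the titration. Then I'll fit maximal restriction and protomers affected per molecule separately, and claim a shorter reach only if the latter falls with measured occupancy on the axis and neither turbidity nor FRET between filaments shows bundling, a real risk at pH 7.2 that may force me to move both assays to pH 8.0.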